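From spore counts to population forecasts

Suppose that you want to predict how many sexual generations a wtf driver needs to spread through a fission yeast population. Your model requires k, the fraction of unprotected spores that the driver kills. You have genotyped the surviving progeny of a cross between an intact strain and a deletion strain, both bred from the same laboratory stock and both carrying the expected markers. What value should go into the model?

The conversion from driver transmission T is k = 2 − 1/T, but it holds only for a suppressor-free cross. Common ancestry does not ensure this. During routine strain building, gene conversion can copy driver sequence into a paralog, making it an antidote. How often this happens is unknown.

First, rank the other wtf genes by protein similarity to the driver's poison, favoring antidote-only copies and including imperfect matches. Sequence the target and these candidates completely in both actual parents, with primers in unique flanking DNA. Compare each allele with its reference, the other parent and the driver, attending to last exons and repeat counts. If one looks converted, use a verified stock or delete it in both parents, then compare crosses to confirm its effect. Take k from the clean cross.

The error can be large. If a fraction p of driver-free spores inherits a fully effective suppressor, T = 1/[2 − k(1 − p)]. An unlinked suppressor in one parent halves the apparent k, so the forecast spread is much too slow. With the suppressor in both parents, the model predicts no drive at all.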